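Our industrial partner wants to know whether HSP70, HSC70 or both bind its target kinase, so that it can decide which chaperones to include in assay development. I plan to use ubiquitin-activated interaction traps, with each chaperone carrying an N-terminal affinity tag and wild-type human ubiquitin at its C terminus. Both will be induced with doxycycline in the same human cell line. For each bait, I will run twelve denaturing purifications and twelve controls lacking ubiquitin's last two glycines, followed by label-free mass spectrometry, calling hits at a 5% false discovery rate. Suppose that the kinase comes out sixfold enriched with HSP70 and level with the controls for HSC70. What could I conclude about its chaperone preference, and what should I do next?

The tempting reading is that the kinase prefers HSP70, but that requires both the positive and the negative result to reflect binding.

The positive is fairly secure. Chance is an unlikely explanation for a sixfold enrichment that passes your threshold with twelve replicates per group. Sticking to the resin or tag should also occur in the controls, and denaturation removes most noncovalent passengers. Ubiquitin cleaved from the bait could be attached to the kinase, but it would carry no affinity tag. The result therefore supports covalent capture by HSP70, through binding or proximity within a complex.

Does the negative carry equal weight? The shared cell line means that the kinase should be available to both baits, and replication makes an unlucky miss improbable. However, the same inducer does not guarantee equal amounts of working trap. Deubiquitinases can remove wild-type ubiquitin from conjugates, and its lysines can support chains that promote degradation. The HSC70 bait also competes with abundant endogenous HSC70, whereas endogenous HSP70 is often scarcer. Any of these could suppress capture in all twelve replicates.

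Strong capture of other clients would show that the HSC70 trap works, but would not settle the matter for this kinase. Trapping requires activated ubiquitin to reach a suitable lysine. The fusion also blocks the free C terminus that both chaperones use to recruit co-chaperones such as HOP and CHIP, and it might affect them unequally. Each enrichment thus combines binding with capture efficiency, and comparing the two does not measure relative affinity.

I would tell your partner that the kinase associates with HSP70 and that HSC70 binding remains unresolved, so both should stay in assay development. Next, measure binding directly by titrating the kinase against each purified chaperone with its native C terminus, under matched nucleotide and J-protein conditions. Include a known shared client, so that a negative cannot simply mean inactive protein.

I am fairly confident that HSP70 binding will hold up. Given how similar their substrate-binding domains are, I also expect some HSC70 binding, though with only moderate confidence.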